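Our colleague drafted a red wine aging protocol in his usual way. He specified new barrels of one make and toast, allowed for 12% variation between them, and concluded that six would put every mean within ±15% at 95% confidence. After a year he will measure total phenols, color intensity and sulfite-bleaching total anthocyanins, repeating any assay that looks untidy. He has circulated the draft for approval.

The single allowance of 12% needs replacing. Phenols and color intensity typically have a between-barrel coefficient of variation (CV) near 3%, whereas these anthocyanin values can reach 30–50% within one cooperage. They are what remains after scaled sulfite-resistant color is taken from total pigment color, and little remains once about half the pigment is polymeric.

He should recalculate each measure with n = (t × CV/d)², where d is 15 and t has n − 1 degrees of freedom. Across that anthocyanin range, the answer is about 18–46 barrels. Repeating assays will barely help. With m replicates, observed CV² equals barrel CV² plus assay CV²/m, and the dominant barrel term stays put.

Approval should wait for a side-by-side check against HPLC or the pH-differential assay, using similar wine sampled barrel by barrel at twelve months. CVs of 3–10% are possible with those methods and would rescue his design, but they rest on sparse data from other wines and have no established explanation. Only if that check disappoints should he buy more barrels, accept wider intervals or choose another primary outcome.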